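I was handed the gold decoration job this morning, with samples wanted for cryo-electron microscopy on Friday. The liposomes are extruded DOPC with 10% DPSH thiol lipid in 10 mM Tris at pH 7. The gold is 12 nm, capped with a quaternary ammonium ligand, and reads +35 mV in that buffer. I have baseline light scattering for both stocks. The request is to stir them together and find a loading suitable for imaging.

My first question is whether the particles can reach the membrane. DPSH has a phosphate, so these vesicles will be negative. That causes trouble with citrate gold, which is also negative: in low salt, the two repel and the thiols never get close enough to bond. My gold, however, is positive in the working buffer. It will be drawn to the vesicles as they are, so I will mix them as requested.

I will set up a few gold-to-lipid ratios, add the liposomes to the stirring colloid, and allow two hours at room temperature. Then I will size each mixture against the two stocks. I want a modest rise in Z-average, on the order of two particle diameters, with a narrow distribution and no separate gold peak. Oppositely charged particles can bridge vesicles, so I will also watch for aggregates and send the highest loading that remains dispersed.

I will label the tubes as gold-decorated liposomes. Attraction alone could hold these particles in place, so the sizing will not tell me whether Au–S bonds have formed.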